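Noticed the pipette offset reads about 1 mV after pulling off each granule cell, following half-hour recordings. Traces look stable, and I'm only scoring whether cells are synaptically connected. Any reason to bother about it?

No, 1 mV after half an hour is ordinary electrode drift, and it won't affect whether you score a pair as connected. It shifts the true holding potential by about a millivolt, which barely changes a synaptic current when the driving force is tens of millivolts. You don't need to correct the data or exclude any cells.

Keep zeroing the offset in the bath before each approach and noting the value when you pull off. It only needs attention if the pattern changes:

- If the offset starts reaching about 5 mV, or grows through the day, rechloride the pipette wire, since a worn coating is the usual cause.
- If it jumps or wanders with the bath level, check that the reference pellet stays submerged and its connection is dry.

Otherwise, carry on as you are.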